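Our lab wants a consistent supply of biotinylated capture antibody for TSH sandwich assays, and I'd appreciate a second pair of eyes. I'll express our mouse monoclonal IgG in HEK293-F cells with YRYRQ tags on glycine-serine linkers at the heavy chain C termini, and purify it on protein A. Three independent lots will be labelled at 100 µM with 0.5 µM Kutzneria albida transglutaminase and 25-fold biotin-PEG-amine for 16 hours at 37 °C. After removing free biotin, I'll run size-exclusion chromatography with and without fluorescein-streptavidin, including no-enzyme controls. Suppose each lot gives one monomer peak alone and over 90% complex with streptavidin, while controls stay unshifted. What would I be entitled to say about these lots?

Let's begin with what the column sees, which is hydrodynamic size. Adding biotin-PEG barely changes a 150 kDa IgG, whereas binding streptavidin of roughly 55 kDa, or being bridged by it, moves the antibody earlier. If labelling had failed, we would see unshifted IgG and free streptavidin, as in the no-enzyme controls.

Could anything else produce the shift? Enzymatic cross-linking would show up without streptavidin, yet we have one monomer peak. Nonspecific sticking or carried-over reagent should also affect the controls. Residual free biotin would block streptavidin and lower the apparent yield. So, taking the percentage as the share of antibody shifted, we have good evidence for enzyme-dependent biotin attachment.

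We should ask how much biotin that implies. One accessible biotin is enough to shift an antibody carrying two tags. If the sites react independently, roughly 70% occupancy already gives 90% shifted, so we cannot claim two biotins per IgG. One is enough for immobilization, though, and mass spectrometry would settle occupancy and location if needed.

Could we have harmed TSH binding? The tags sit on flexible linkers at the opposite end from the binding sites, and this enzyme strongly prefers its recognition sequence. IgG normally tolerates a night at 37 °C, and 2.5 mM amine favours biotin transfer over cross-linking. Substantial loss of activity would require widespread Fab damage that left the monomer peak intact, which is unlikely.

We can say that all three lots are monomeric by size exclusion and reproducibly biotinylated, with over 90% of the antibody carrying at least one streptavidin-accessible biotin, most likely at the tags. That supports the process as a consistent supply route. We expect capture activity to be retained, and the usual TSH calibration curve for each lot will establish assay performance, which the column does not measure.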